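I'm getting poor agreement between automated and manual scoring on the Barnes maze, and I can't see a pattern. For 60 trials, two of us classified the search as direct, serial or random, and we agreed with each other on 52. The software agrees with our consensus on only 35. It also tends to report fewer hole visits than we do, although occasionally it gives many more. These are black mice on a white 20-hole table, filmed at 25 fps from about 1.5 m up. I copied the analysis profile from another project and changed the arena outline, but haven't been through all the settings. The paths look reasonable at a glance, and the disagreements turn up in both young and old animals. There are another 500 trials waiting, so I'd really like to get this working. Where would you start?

I'd start with how the copied profile defines a hole visit. Strategy labels depend on the sequence of visits, so a few missed holes can turn a serial search into a random or direct one while the path looks fine.

Take about ten disputed trials, including some overcounts, and watch them with the hole zones, tracked point and visit log displayed. Check these in order:

1. Do the zones sit on the holes? Changing the arena outline may not have moved them or updated the scale. Misses clustered at particular holes point to this. Recalibrate, extend each zone 1 to 2 cm beyond the rim, and confirm the target hole.
2. Is it scoring the nose or the body center? This is my best bet for the undercounts, because a mouse can inspect a hole with its center outside the zone. Use the nose, or extend the zones inward if nose tracking is unreliable.
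3. Are brief visits discarded? If the nose enters but nothing is logged, reduce the minimum duration to two or three frames and lighten any smoothing.
4. Do the overcounts repeat one hole? That suggests flicker across a zone edge. Merge consecutive visits to the same hole, or require the nose to move about 2 cm clear before counting again. If the point jumps to the tail or a dark hole, use an empty table as the background and adjust detection.
5. If the visits now match but the labels don't, compare the strategy rules with yours. Check the errors allowed for direct searches, the skipped holes allowed for serial ones, and whether scoring stops at the first target visit.

Then lock the settings and test on 30 fresh, hand-scored trials covering both ages. You two agree on 87%, so around 80 to 85% is a reasonable goal before running the rest. If it stays well short, keep the automated latency and path length, and classify strategies from path plots, blind to age. That is about a day's work for 500 trials.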